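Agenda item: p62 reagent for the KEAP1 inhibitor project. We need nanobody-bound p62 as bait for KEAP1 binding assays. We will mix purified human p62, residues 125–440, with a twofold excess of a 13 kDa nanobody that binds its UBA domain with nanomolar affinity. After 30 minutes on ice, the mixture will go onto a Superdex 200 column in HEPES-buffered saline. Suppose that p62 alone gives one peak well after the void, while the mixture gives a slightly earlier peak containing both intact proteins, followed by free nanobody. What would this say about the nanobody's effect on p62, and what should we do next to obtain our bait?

The construct is about 35 kDa and lacks the PB1 domain, so it should not form the large polymers typical of full-length p62. A peak well after the void fits that expectation. Each bound nanobody adds 13 kDa, which should shift an already extended, largely disordered protein only modestly. The slightly earlier elution is therefore the size of effect expected from simple binding.

Occupancy is not a serious doubt. At the micromolar concentrations used for preparative gel filtration, nanomolar affinity and a twofold excess should saturate the sites, and association should be complete well within 30 minutes. Roughly half the nanobody should remain free, accounting for the late peak. A free 13 kDa protein would not ordinarily elute ahead of p62, so its presence in the early fractions shows that the complex survives the column. Both proteins are intact and nothing described has moved to the void, leaving no case for degradation or gross aggregation.

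The UBA domain can dimerise, and a nanobody could alter that equilibrium. Elution volume cannot establish stoichiometry for such a flexible protein, but nothing here suggests disruption, and an exact subunit count is unnecessary for preparing bait. The KEAP1-binding motif lies around residues 349–354, some 35 residues before the UBA domain, with flexible chain between them. Direct obstruction is therefore unlikely, and the planned binding assays will measure that interaction anyway.

The result would show, with high confidence, that the nanobody forms a stable, soluble complex with p62, with no sign of an adverse effect. Pool the earlier peak's fractions containing both proteins, leaving out the free nanobody, concentrate as needed, and use this material as bait in the KEAP1 assays.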